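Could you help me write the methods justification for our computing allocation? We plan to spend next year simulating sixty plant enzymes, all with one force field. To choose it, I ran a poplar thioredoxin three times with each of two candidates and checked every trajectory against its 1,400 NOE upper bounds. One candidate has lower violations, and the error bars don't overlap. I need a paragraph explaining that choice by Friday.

A quick justification would mistake a result about thioredoxin for a general ranking. Differences between proteins can exceed those between force fields, and your error bars omit them.

NOEs are ensemble averages, so first combine equal-length runs: R = [mean(r^−p)]^(−1/p), where r is each run's similarly averaged distance. Use p = 3, or 6 for windows far exceeding the tumbling time. Average max(0, R − bound) over all restraints, and check the worst for misassignments.

Then propose a pilot covering dozens of proteins and several metrics, analyzed with force field fixed and protein random in a mixed-effects model. Choose afterward.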